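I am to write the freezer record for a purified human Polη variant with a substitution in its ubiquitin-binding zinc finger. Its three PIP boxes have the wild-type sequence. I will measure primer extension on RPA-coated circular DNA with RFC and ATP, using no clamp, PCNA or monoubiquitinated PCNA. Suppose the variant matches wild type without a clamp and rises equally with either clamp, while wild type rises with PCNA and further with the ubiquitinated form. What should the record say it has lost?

My first reading is that it has lost the extra response to ubiquitin and kept the response to PCNA. Before writing that, I should consider whether an equal response to both clamps could mean something else.

The case that needs special care is Polη with all three PCNA-interacting (PIP) boxes mutated. Either clamp pushes that protein below its own no-clamp level, even with a sound zinc finger, because the finger needs at least one PIP box to give net stimulation. There, failure to benefit from ubiquitin would not show that the finger was defective.

My variant has all three boxes, however, and PCNA stimulates it. Its finger has the support it needs. The further rise in wild type would also show that the ubiquitinated clamp works, so I could not blame that reagent.

I will therefore do the ordinary analysis, dividing each clamp signal by the same protein's no-clamp signal and checking the pattern across replicates. If it is as supposed, I will record that the variant retains PCNA stimulation and lacks the additional response to ubiquitin in this assay.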